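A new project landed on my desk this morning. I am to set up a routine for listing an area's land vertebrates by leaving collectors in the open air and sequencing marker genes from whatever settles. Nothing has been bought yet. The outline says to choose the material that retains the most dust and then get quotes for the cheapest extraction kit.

I cannot make those purchases independently, because what counts is the DNA I can amplify. My default will be uncoated sterile cotton gauze processed with DNeasy Blood & Tissue. Tackier paraffin gauze may give only half as many taxa, and a substitute kit can drag cotton down to a similar level. Adhesive plate seals invite persistent bands of the wrong sizes, so I am ruling them out. As this is not widely validated, I will try size-matched collectors side by side with randomly allotted kits, and score them on wild taxa instead of dust or total DNA.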